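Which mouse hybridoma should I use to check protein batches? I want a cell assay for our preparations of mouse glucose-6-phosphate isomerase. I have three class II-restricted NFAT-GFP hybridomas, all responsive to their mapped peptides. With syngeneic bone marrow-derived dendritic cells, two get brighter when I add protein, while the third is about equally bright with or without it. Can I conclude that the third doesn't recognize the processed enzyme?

No, that conclusion doesn't follow yet. Your dendritic cells use this enzyme for glycolysis and may put fragments of their own supply on class II. A hybridoma that detects those fragments could be near its ceiling before your preparation arrives.

First culture it alone, since GFP there points to tonic activity. Next, add an antibody blocking the restricting class II molecule, or its isotype, at 10 µg/mL to cocultures both with and without protein. The pair without protein is the crucial one. Repeat the layout using monocytes or blood mononuclear cells from the same strain.

For each presenter, work out the gain in percent GFP-positive cells on adding protein, and the loss on blocking the no-protein wells relative to isotype. Compare both with replicate scatter and an irrelevant hybridoma.

A high baseline that blocks is a reason to keep the line. Use it for batch testing only with presenters that give a clear, blockable gain. How common this behavior is remains uncertain, and cross-reactivity would also block, so knock down the enzyme in the presenters before naming the cause.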